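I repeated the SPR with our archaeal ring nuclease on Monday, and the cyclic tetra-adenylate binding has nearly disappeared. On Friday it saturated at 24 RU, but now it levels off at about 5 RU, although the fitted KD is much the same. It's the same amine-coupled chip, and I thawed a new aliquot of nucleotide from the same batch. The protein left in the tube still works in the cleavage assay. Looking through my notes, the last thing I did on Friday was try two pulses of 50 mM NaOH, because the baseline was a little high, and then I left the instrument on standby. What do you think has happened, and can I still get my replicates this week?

The NaOH has most likely denatured about 80% of your immobilised protein. A lower plateau with the same KD means that fewer sites are working, but the survivors bind normally. Ring nucleases often bind cA4 across a dimer interface, so the alkali may also have stripped off subunits that weren't covalently attached. A weekend at instrument temperature is the other plausible cause. Degraded nucleotide would mainly shift the apparent KD.

Friday's trace may tell you more: a drop below the original protein baseline after the pulses suggests subunit loss, although unfolding can leave it unchanged. Either way, you need a new surface, and you can still finish this week.

1. Couple your active protein to an unused flow cell or a new chip, using the same conditions and aiming for the same level. Prepare a matching reference.
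2. Let the baseline settle, run three to five buffer injections, and inject saturating cA4. Getting about 24 RU back confirms that the old surface was the problem.
3. Skip regeneration and let the nucleotide wash off in buffer. If that is too slow, use single-cycle kinetics with five concentrations spanning roughly 0.1 to 10 times the KD. If you must regenerate, test 30 seconds of 1 M NaCl and recheck binding.
4. Run replicates back to back with independent dilutions, including blanks and a repeated cA4 standard to track activity. Use a second fresh surface for at least one replicate.

Allow half a day for coupling and checks, and a day or two for the runs. If the new surface fades without NaOH, run at 10 to 15 °C for the whole set, or capture fresh protein each cycle if it has a tag.

Friday's data from before the pulses are still usable, but I'd keep Monday's only as supporting evidence. A slightly high, stable baseline can be left alone as long as the standard gives the same response. Report the KD as apparent unless a non-cleavable analogue such as 2′-fluoro cA4 agrees, since cleavage on the chip can make binding look weaker.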